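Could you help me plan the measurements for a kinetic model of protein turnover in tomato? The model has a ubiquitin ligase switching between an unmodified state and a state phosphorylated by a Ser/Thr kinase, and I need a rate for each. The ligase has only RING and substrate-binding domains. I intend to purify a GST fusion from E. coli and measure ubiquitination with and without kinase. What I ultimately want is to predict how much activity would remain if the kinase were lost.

Compare as-purified, dephosphorylated and rephosphorylated ligase before you assign either rate. Arabidopsis SINA2 has no kinase domain either, but it comes out of E. coli with Ser/Thr phosphate, probably added by bacterial kinases, and loses much of its in vitro activity when that is removed. Should your ligase share this behavior, your "unmodified" rate would be too high, and the model would overpredict the activity left without the kinase.

1. Dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 with 1 mM DTT, and set some aside.
2. Incubate another portion with lambda phosphatase in its reaction buffer at 30 °C for two hours. Run an enzyme-free mock to account for activity lost through handling.
3. Remove or inhibit the phosphatase, treating the mock identically.
4. Give part of the dephosphorylated ligase your kinase for one hour at 30 °C in 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Include a kinase-dead or tag-only reaction.
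5. Compare equal amounts of every sample by phospho-Ser/Thr blot, GST blot and ubiquitination time course. Check that the kinase is not itself ubiquitinated, since that would inflate your rate.

A fall in signal and rate with phosphatase, followed by recovery with kinase, shows that phosphorylation supports activity. It does not justify setting the unmodified rate to zero. Try mutating candidate sites before building in an absolute requirement.

Keep your planned reaction of as-purified ligase plus kinase, which can still reveal stimulation. The phosphatase answers the other question your model asks, which is how much of the starting rate rests on phosphate. If it lowers signal or activity below the mock, fit the unmodified state to the dephosphorylated sample.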